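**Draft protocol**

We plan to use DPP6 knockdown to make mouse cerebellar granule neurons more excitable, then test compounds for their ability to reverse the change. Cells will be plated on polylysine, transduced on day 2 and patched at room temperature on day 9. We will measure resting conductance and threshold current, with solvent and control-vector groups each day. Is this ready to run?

**Comments**

The plan applies a second treatment on the assumption that the first has taken full effect. When a response is gradual, a convenient date can catch only a fraction of it. Bacteriologists meet this with mycophenolic acid, whose stress response in Bacillus subtilis takes hours to level off, so a challenge timed for a faster stressor arrives too soon.

Your compounds are that challenge. On day 9 they would have only a weak phenotype to reverse, and useful ones could be missed.

These neurons become electrically stable at about two weeks, when the knockdown effect is much larger, probably owing to maturation. Daily controls correct for drift but cannot enlarge an undeveloped effect. Revise as follows.

1. Arrange feeding and spare coverslips to last until day 18.
2. Confirm repetitive firing in controls, with resting potential and input resistance level across days.
3. Check that knockdown lowers conductance and threshold current.
4. Interleave all compound tests within days 14–18 from plating.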